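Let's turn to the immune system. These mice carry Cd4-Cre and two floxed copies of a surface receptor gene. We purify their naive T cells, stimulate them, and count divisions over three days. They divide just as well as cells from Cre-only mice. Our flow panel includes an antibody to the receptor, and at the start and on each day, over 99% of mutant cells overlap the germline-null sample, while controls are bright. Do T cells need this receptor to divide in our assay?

You should hesitate over such a negative when nobody has shown that the gene is gone. A standard early driver can leave working copies and miss what a later driver finds. But look at our flow panel. Virtually every cell lacks the protein throughout the experiment. So we draw the ordinary conclusion, with no need for another cross: the receptor is dispensable for division under these conditions, though a relative might be compensating. Evidence on how often drivers fall short is mixed, so run that stain on your own mice too.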